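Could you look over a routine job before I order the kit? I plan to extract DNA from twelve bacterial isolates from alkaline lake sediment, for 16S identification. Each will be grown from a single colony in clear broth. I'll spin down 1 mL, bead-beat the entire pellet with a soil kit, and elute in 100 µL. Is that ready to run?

Beating an entire pellet makes me ask what it contains besides cells. Particles that accompany cells into lysis can lower the yield, perhaps by holding released DNA or cushioning the cells. With raw sediment, even a normal kit load can lose more than its attached bacteria contribute. Labs disagree on this, so anyone extracting the mud itself should check with whole-cell spikes whether separating the cells first helps.

That loss needs sediment in the tube, though, and your colonies grown in broth bring none with them. There is no matrix to remove or test. Order the kit, beat the whole pellet, and elute as you intended.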